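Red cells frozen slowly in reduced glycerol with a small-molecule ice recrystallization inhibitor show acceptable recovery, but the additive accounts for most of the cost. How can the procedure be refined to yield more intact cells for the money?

I'd start by freezing the cells at a higher hematocrit. You pay for inhibitor by volume of suspension, so going from 20% to 40% nearly halves the cost per cell if recovery holds. Compare your current value with 40%, 50% and 60%, expecting crowding to offset the gain toward the top. Keep the final glycerol concentration constant. An economical way is to glycerolize first, spin, remove the excess supernatant and only then add inhibitor, allowing about ten minutes at room temperature to equilibrate. Time that step, because with an aryl glucoside, cold or skipped incubation can leave recovery below glycerol alone, while a long wait erodes the benefit. The window may differ for your compound, so compare 0, 5, 10 and 30 minutes.

Next, find the lowest useful dose. Test zero, a quarter, half and all of your present concentration, each at your current glycerol level and a few percentage points higher. Don't assume half the dose gives half the protection, since it can be better than the full dose or worse than none. Glycerol is cheap, although more of it lengthens washing. If quick washing is the whole purpose, hold glycerol fixed and titrate only the inhibitor.

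Then reduce the losses that cost little to fix. Seed ice just below the solution's freezing point for consistency, and compare about 1°C per minute with a faster rate, since red cells in low glycerol suffer from long exposure to concentrated salts. Store at −80°C or colder, away from the freezer door, and thaw rapidly with gentle agitation at 37°C. Both steps leave the inhibitor less recrystallization to prevent. Add glycerol gradually and remove it stepwise, starting with hypertonic saline and ending with isotonic, so that survivors don't burst in the wash.

Judge each condition by intact cells after washing per milligram of inhibitor, with a minimum acceptable recovery set beforehand, and reject any that fails to beat glycerol alone. Immediate post-thaw hemolysis flatters conditions that leave fragile cells, so confirm the winner on at least three donors and again after 24 hours refrigerated.

If the additive still dominates the bill, price a bulk or custom synthesis. Where washing time matters little, conventional 40% w/v glycerol at −80°C gives good recovery with no inhibitor at all.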